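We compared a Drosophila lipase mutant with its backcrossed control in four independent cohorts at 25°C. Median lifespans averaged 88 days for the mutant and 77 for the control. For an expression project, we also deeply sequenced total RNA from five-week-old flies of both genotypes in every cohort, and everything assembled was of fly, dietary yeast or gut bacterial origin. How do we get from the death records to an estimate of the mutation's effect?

The usual approach compares cohort medians, and its flaw is that separately kept stocks can differ in infection as well as genotype. To see when that matters, write each observed median as M = L(1−f), where L is healthy lifespan and f is the fraction lost to infection. For mutant m and control c:

Mm/Mc = (Lm/Lc) × (1−fm)/(1−fc).

If a symptomless agent such as Nora virus costs only the control a quarter of its life, a neutral mutation appears to add a third. Such stocks need cleaning and retesting before comparison.

Here, however, RNA from aged flies of both genotypes contained no virus in any cohort. Nora is an RNA virus that becomes abundant in old flies, so deep sequencing would have revealed it. Both f terms drop out, leaving Mm/Mc = Lm/Lc. The control's healthy 77 days agrees with this.

Proceed as usual. The estimated extension is 88/77 − 1, or about 14%. Because vial mates share conditions, test it by ANOVA on the four cohort medians per genotype. If it holds, confirm it by genetic rescue or an independent allele.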